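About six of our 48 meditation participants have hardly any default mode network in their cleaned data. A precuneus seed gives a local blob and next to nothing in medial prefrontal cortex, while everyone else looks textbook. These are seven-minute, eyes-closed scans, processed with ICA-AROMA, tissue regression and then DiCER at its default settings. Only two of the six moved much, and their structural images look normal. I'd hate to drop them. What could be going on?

My first suspect is DiCER removing real default mode signal. It repeatedly finds large clusters of correlated voxels and regresses out their shared signal, and a strong, widespread network can qualify. That would leave just what you see, a local blob with no long-range partners.

The quickest test is to make the same seed map before AROMA, after AROMA, after tissue regression and after DiCER, for the six and a few good participants. If the network vanishes at the last step, check how many regressors DiCER removed and whether they correlate with the pre-DiCER precuneus time course. You could then cap it at one or two iterations, or replace it with global signal regression. Apply the same choice to all 48, and recheck carpet plots and motion-connectivity correlations.

If the network disappears earlier, look for default mode components that AROMA labelled as noise, or tissue masks that include grey matter. Relabelling the components or eroding the masks should restore it.

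If it was never there, overlay the seed and brain mask on each mean functional image. Misregistration is usually fixable, while frontal dropout means using a more dorsal prefrontal region. Preserved coupling to the angular gyri would point to a local frontal problem. For the two movers, try censoring frames above about 0.3 mm framewise displacement, provided four to five minutes remain.

Drowsiness could contribute too, because it produces large global fluctuations that may make DiCER more aggressive. Check any debrief notes for dozing or meditating, although neither usually abolishes the network.

I wouldn't drop anyone yet. If the seed maps stay weak, try group ICA with dual regression, which is often more robust for short scans. Exclude only on independent quality criteria, since default mode connectivity may be the very thing meditation changes, and report results with and without the six.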